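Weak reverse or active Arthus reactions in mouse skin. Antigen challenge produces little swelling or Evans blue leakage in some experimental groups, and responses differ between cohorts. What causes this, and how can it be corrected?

The likeliest cause is too little immune complex forming in the dermis, through poor injections or weak antibody. Run wild-type mice with a proven antibody lot alongside each cohort. If they respond well, a group that stays weak with the same antibody may have a real Fc receptor, complement or mast cell defect.

1. Intradermal injections may be too deep. Give 20 to 30 µl through a 30G needle under anaesthesia, accepting only sites with a firm bleb.
2. Antibody may be limiting. For the reverse reaction, titrate rabbit anti-ovalbumin IgG from 10 to 100 µg per site, with 20 mg/kg ovalbumin intravenously. For the active reaction, check IgG titres and boost if low. Knockouts may also differ in IgG subclass despite matching titres. A normal reverse reaction with a weak active one points to immunisation or the antibody it produced.
3. Intravenous delivery may be incomplete. For the reverse reaction, mix antigen with 0.5% Evans blue, so mice that fail to turn blue reveal missed injections.
4. Timing may be wrong. Measure leakage and swelling at about four hours, and haemorrhage at about eight.
5. Cohorts may differ in background, sex, age or hair cycle. Use matched littermates, clip a day ahead and avoid pigmented patches.

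Include a control IgG site on each mouse in reverse reactions, extract dye in formamide and read at 620 nm. If back skin stays erratic, use the ear.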